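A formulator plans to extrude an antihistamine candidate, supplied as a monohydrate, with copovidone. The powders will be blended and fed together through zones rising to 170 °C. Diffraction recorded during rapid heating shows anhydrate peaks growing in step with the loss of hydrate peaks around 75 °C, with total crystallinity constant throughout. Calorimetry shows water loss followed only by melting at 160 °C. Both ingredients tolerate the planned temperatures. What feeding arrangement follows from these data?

Concluding that any hydrate needs its own feeder would add equipment for nothing. Start from what departing water does. If it collapses the lattice, the drug is briefly disordered and easier to dissolve. If recrystallization precedes polymer softening, a preblend wastes that interval. Such hydrates should therefore enter premelted, cooled polymer just before intensive kneading.

Here, constant crystallinity means that one crystal turns directly into another, so the interval does not exist. Heat and mixing must overcome a lattice wherever the drug enters. Feed the preblend as planned, and inspect the product for crystals as usual.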